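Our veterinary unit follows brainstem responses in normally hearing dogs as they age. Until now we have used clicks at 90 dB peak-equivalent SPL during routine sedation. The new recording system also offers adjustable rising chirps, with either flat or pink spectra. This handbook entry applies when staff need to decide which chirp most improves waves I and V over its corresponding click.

1. Start with the flat spectrum. Loud chirps can reduce basal responses, probably by staggering the base's on-frequency drive and its drive from intense low frequencies. Pink weighting worsens this without increasing percentage apical gain, so even wave V benefits less.
2. Give each click and chirp identical magnitude spectra and energy, so that only timing differs. Use delays suited to dogs.
3. Record both stimuli in quiet and in matched highpass noise at octave-spaced cutoffs spanning canine hearing. Masking the chirp is essential, because shifted click responses cannot show shrinkage.
4. Subtract adjacent conditions to isolate cochlear regions. Align each band's click and chirp waveforms, then integrate absolute amplitude around each wave, so that latency changes do not masquerade as losses.
5. Compute 100 × (chirp − click)/click, bootstrapping over dogs. Reliable negative values reveal something competing with synchronization.
6. Confirm that the bands account for the unmasked result before choosing. The expected ranking comes from sparse human evidence, so verify it here and recheck it near threshold or with hearing loss.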